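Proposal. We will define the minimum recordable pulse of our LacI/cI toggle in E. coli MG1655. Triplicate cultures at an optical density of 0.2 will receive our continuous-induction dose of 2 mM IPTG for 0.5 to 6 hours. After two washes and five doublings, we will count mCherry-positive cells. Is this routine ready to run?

Review. You are seeking a limit with a dose validated only on something easier. That tends to make responses with higher thresholds look nonexistent. In malaria parasite fractionation, for instance, enough drug to release one cytosolic marker can, for unknown reasons, leave other cytosolic proteins looking locked inside organelles.

Success under continuous induction is your reassuring marker. Short pulses could fail for lack of IPTG, and you would blame the circuit and overstate its minimum.

Please revise. Fivefold more inducer can shorten the required exposure from hours to roughly 30 minutes, so vary both together. Use 2, 5, 10 and 20 mM for 15, 30 and 60 minutes, retaining six hours. Add a growth check and a pulsed control lacking the feedback repressor, which should finish dark. Quote every minimum with its concentration.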